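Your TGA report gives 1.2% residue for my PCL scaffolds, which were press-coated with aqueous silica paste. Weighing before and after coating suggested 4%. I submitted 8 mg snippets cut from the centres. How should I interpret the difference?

Most likely the silica is concentrated near the outside, so centre snippets underestimate the whole scaffold. Pressed pastes often leave their particles in the outer pores.

- To check, submit outer and central pieces from one scaffold, ideally in triplicate, plus uncoated PCL. If the edges are silica-rich, check pressing speed, since slow pressing in a draining mould may dewater the paste before it gets in. Try 100 to 200 mm/min to the same force and retest the centres, before thinning the paste or coating from both sides.
- Retained water or binder could inflate the weight gain. Vacuum dry at room temperature to constant mass to remove the water.
- Your residue is only about 0.1 mg, so baseline error matters, although it is unlikely to explain the whole gap after blank correction.

If doubt remains, ash a whole scaffold at 600 °C in air. About 4% confirms uneven coating, while about 1.2% points to the weighing.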